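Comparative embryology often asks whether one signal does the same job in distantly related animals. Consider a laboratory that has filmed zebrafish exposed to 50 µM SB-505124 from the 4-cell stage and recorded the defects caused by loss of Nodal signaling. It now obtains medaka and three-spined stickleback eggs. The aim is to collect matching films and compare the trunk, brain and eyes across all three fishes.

Each species needs its own starting stage. Copying the zebrafish schedule looks like good standardization, but medaka exposed before the blastula stage disintegrate, for unknown reasons, leaving no anatomy to compare.

Raise medaka in their chorions, without drug, at 28 °C. When they are visibly blastulae (stages 10–11, about 6–8 hours after fertilization), and before gastrulation, add SB-505124 to just 7.5 µM. This takes 0.75 µL of 10 mM stock per milliliter. Leave it in and photograph every 5 minutes from about 8 to 45 hours. Expect intact embryos with missing somites, severe central nervous system defects and frequent cyclopia.

For stickleback, use 15 µM about 20 hours after fertilization at 16 °C, and film for five days. Whether earlier exposure destroys this species has not been established.

The medaka conditions rest on one strain in one laboratory. Verify them by crossing several starting stages with several doses, alongside solvent controls. Score survival and malformation separately, then adopt the stage that preserves survival and the lowest consistently effective dose.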